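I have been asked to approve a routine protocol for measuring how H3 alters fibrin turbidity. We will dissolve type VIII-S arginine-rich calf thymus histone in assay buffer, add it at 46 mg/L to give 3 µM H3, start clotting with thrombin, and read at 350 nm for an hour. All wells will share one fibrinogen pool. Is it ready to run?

Fibrinogen batch variation is the obvious concern, but a single pool disposes of it.

I am less comfortable with the arithmetic, which turns the whole of a preparation into moles of one constituent. Anything else present gets counted too, and the smaller the true share, the worse the exaggeration. Brain-atlas alignment scores suffer this way: they include the expert's own landmarking mistakes, which can dwarf the software error they supposedly measure.

My equivalent of those mistakes is the other histones, which no buffer blank contains. If H3 were a tenth of the powder, we would be adding 0.3 µM and attributing the entire response to it.

In fact, H4 and H2 variants dominate VIII-S and H3 is minor, though lots may differ. I will rewrite the dose as "46 mg/L mixed core histones", add the lot number, and request LC-MS/MS plus 15% SDS-PAGE, since turbidity is too inconsistent to confirm identity. For the H3 question, I will order recombinant H3.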